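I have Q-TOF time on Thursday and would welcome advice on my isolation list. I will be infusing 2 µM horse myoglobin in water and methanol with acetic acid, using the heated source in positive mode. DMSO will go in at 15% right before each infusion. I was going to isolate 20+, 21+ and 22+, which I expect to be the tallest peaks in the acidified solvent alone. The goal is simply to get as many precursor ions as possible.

Leave the list open until you have seen Thursday's spectrum in DMSO. Past about 3%, DMSO lowers myoglobin's average charge in this setup, and at 15% you should anticipate one to three fewer charges. Your proposed list could then miss the most abundant precursors.

Since other labs' results are mixed, spend the first few minutes verifying this. Acquire a DMSO-free survey, a 15% survey and a second DMSO-free survey after rinsing, all with identical protein, acid and source conditions. Capture both tails of the envelope, and be generous at high m/z. Get each average charge by dividing the sum of charge times intensity by the summed intensity.

Convert charges with m/z = M/z + 1.007, taking M as about 16,951.5 because acid releases the haem. For example, 21+ lies at 808.2 and 19+ at 893.2.

Unless the shift is within the disagreement between your two DMSO-free surveys, replace your list with the three consecutive states that together give the most signal at 15%.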